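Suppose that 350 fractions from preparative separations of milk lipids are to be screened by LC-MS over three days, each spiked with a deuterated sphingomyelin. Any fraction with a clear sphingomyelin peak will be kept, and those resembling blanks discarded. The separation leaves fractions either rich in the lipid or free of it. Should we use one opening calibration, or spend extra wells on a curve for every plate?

Several days of measurements will lean on one reference, and such a correction holds only while signal and reference keep in step. A fluorescent control protein, for instance, understates a gene's response when the added transfer RNA under test boosts the control too. In lipid LC-MS, the area ratio can drift despite a co-eluting deuterated standard, which is why concentrations compared across days should come from each sample's nearest curve.

To mislead, however, the drift must be able to change a decision. A slope that rises 20% makes a rich fraction read 20% richer, and leaves an empty one without a peak. Drift may well occur during this screen, but the same tubes will be kept. Use the single opening calibration, and sort the fractions by the presence of the peak.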